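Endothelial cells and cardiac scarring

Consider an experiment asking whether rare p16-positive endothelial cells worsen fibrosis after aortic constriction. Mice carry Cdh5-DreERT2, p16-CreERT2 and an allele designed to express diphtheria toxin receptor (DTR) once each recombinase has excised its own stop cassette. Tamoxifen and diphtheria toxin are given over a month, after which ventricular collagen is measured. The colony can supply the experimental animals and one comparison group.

That group should be Cdh5-DreERT2;DTR littermates given the same surgery, tamoxifen and toxin. Dre alone leaves the endothelium guarded by a single stop, and slight leak could turn prolonged dosing into widespread injury and scarring. The customary control, which omits Dre, misses this background and can make ablation appear less beneficial. State that the p16 driver remains unmatched. Because support is limited and comes from liver, test for the effect by measuring cell death and collagen in unoperated, tamoxifen-treated Cdh5-DreERT2;DTR mice with and without toxin.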